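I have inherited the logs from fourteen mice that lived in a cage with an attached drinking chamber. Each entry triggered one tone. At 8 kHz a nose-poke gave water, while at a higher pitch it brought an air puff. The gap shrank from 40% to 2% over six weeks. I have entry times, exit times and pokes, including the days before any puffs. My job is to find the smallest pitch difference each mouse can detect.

My first thought is to score every pokeless visit as withholding. But a mouse dashing through probably never meant to drink. Counting it pushes both hits (withholding to the punished tone) and false alarms (withholding to the safe tone) toward one, shrinking d′ and raising the threshold.

So I will first plot pre-puff visit durations, with and without pokes. If there is a sharp, brief, almost pokeless peak, I will fix a cutoff just past it. Otherwise I won't filter. Everything below the cutoff goes, whatever the tone or response, and longer pokeless visits stay.

For each mouse and gap, I will calculate both rates from the same days as (pokeless visits + 0.5)/(visits + 1). Threshold is where d′ = z(H) − z(F) crosses 1, with z the inverse normal cumulative distribution.

Some dashes may be real escapes from the tone, especially if punished visits lose the larger share. I will therefore report filtered and unfiltered thresholds, try nearby cutoffs, and distrust the filter if hits collapse.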